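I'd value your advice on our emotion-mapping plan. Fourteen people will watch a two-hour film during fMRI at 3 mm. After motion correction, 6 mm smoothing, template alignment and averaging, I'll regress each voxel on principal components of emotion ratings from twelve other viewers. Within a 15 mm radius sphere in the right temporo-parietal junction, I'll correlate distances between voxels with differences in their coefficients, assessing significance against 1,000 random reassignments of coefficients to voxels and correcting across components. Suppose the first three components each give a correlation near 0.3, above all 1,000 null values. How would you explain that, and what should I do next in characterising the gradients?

Smoothing by 6 mm mixes signal between neighbouring 3 mm voxels, and alignment, averaging and the blood response add further spatial similarity. Nearby coefficients will therefore resemble each other even for a meaningless regressor, giving a positive correlation between distance and coefficient difference. Shuffling voxels destroys that similarity, so your null clusters near zero and almost any smooth map could beat it.

Is the effect big enough to matter? Your sphere is only five smoothing widths across, so yes. I can't say it explains all of 0.3, but three similar values are also what shared smoothness would produce, and correcting across components doesn't help. These results don't yet establish gradients.

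I'd hold off characterising them. Generate surrogate ratings that preserve temporal autocorrelation, by phase randomisation or large circular shifts, and refit the same fMRI data so that each null map retains realistic smoothness. Repeat without smoothing as a check. If any component survives, then estimate its direction and see whether it reproduces in separate halves of your viewers.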